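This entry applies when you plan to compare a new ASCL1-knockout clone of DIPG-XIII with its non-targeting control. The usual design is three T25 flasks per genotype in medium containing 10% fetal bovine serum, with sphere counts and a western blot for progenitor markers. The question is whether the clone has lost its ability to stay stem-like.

1. Keep feeding when cells flatten and die. Both genotypes attach, so stopping at two weeks understates their difference.
2. Return floating cells at feeds, as a precaution against losing emerging spheres.
3. Inspect weekly. Controls regrow spheres after two to three weeks of increased death, while knockouts do not.
4. Lyse spheres and attached cells separately, blotting ASCL1 in each. Attached controls have almost none by about week ten.
5. Base your verdict on sphere counts taken before harvest, at four to five weeks, when the genotypes have separated.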